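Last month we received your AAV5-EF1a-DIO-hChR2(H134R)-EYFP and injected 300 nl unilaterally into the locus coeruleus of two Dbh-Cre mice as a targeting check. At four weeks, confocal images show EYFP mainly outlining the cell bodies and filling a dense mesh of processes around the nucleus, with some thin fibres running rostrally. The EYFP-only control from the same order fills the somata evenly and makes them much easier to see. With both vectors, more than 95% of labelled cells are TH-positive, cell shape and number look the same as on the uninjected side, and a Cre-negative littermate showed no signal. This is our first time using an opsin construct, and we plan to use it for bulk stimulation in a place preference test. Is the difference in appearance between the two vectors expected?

Yes, this is expected. ChR2-EYFP is a membrane protein, so it outlines cell bodies and labels dendrites and axons strongly, whereas free EYFP fills the cytoplasm. The mesh is the dendritic field surrounding the LC, and the thin rostral fibres are its ascending axons. Your TH colocalisation, normal morphology and blank Cre-negative control all support going ahead with the same volume and expression time.

For the place preference experiment, these are reasonable starting points:

1. Implant a 200 µm fibre about 200 to 300 µm above the LC, which illuminates the nucleus without damaging it. Unilateral stimulation can affect behaviour, while bilateral implants give some insurance against a miss.

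2. Use 473 nm light at 5 to 10 mW, measured at the tip, with 10 ms pulses at 5 Hz for tonic activation. To mimic phasic firing, use brief bursts at 10 to 20 Hz separated by several seconds. Avoid sustained high frequencies, which can cause behavioural arrest.

3. Habituate the mice to the tether, record a baseline without light, and then run a 20 to 30 minute real-time test with the stimulated side counterbalanced. If you want to measure a learned association, use two or three conditioning days followed by a test without light. Tonic LC stimulation tends to be aversive, so avoidance would not mean the vector has failed.

4. Give the EYFP controls identical light, shield the ferrule junction so it doesn't become a visual cue, and track speed, since reduced movement can masquerade as preference.

5. Confirm fibre placement afterwards. For a functional check, stimulate about 90 minutes before perfusion and compare c-Fos in TH-positive cells between groups.

When counting ChR2-positive cells, find the somata in the TH channel first and look for an EYFP rim in single optical sections, because maximum projections bury the outlines in the surrounding mesh.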